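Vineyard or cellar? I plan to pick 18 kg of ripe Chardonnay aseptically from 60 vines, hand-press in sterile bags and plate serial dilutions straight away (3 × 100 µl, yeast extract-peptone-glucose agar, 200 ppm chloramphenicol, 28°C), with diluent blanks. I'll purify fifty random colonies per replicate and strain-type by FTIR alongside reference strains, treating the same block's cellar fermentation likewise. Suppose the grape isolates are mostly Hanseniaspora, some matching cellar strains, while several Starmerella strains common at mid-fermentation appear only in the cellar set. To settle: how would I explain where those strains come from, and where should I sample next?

Let's ride along with a Starmerella cell on a berry, heavily outnumbered by Hanseniaspora. We press, dilute and plate it within minutes, before it can divide. Chloramphenicol and 28°C should do it no harm, but it still has to be picked. With 150 colonies, we need a strain to make up about 2% of the population for a 95% chance of seeing it. At a plausible 0.1%, we miss it about 86% of the time.

Its sister in the tank gets days in fructose-rich must. As ethanol rises and Hanseniaspora fades, she keeps growing, and ten doublings multiply her a thousandfold. We are comparing populations before and after enrichment, which alone could produce our result.

So we can't assign those strains to the cellar. They could easily be rare vineyard residents, and settling their origin needs a test. We should next sample the same aseptic juice, fermented in sterile vessels away from the winery under matching temperature and sulphite conditions, plating through mid-fermentation. We can also swab the press, hoses and tanks before the fruit arrives. Matching strains in the aseptic ferments, confirmed by genotyping, would support a vineyard source, while repeated absence there and recovery from equipment would favour the cellar.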